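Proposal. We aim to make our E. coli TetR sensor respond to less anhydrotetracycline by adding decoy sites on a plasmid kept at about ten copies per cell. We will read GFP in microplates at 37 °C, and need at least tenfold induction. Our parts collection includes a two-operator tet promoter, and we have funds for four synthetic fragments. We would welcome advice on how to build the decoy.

Review. You are choosing the DNA around each binding site as well as the number of sites. Identical sites need not capture equal amounts of protein, particularly if some lie where another process is at work.

Repeating your stock promoter would put every operator where polymerase can start transcription, with or without a gene. That may hinder TetR, though the mechanism has not been established. You would get a smaller shift per site, and might decide that decoys are hardly worth using.

In E. coli, operators standing alone between spacers soak up more TetR than an equal number within promoters. I would spend the four fragments on 10, 20, 40 and 80 bare operators. Vary the spacers within 10–30 bp, leave out sigma factor binding elements, and finish each array with a terminator. Titrate them against the empty backbone, reaching below your usual lowest dose. The lower midpoint will come with more leak and less fold induction, so plot all three, and keep the shortest array that is sensitive enough while still giving your tenfold induction.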